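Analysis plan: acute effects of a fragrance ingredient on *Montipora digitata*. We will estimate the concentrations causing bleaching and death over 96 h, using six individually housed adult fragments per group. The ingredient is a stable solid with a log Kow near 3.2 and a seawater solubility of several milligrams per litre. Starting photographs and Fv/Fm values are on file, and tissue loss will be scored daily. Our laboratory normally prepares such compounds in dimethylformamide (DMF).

Convention would allow 100 µL/L DMF and accept it if the controls agreed, but our endpoints could agree despite solvent stress. They can miss DMF even at fifteenfold that allowance, whereas this coral may extrude its mesenterial filaments below it.

We will therefore dilute a saturated seawater stock. Excess solid will be stirred in glass for at least 48 h at test temperature and rested for an hour, and the central 80% will be withdrawn without particles. Solutions will be replaced at 48 h and assayed before and after use. Mean measured concentrations will replace nominal ones if recovery lies outside 80–120%. Conclusions will follow the bleaching EC50 or the LC50, whichever is lower.

If a carrier proves necessary, all treatments will receive the same DMF dose, at most about 6 µL/L. That target derives from one laboratory and is not proven safe. We will score filament extrusion and deep polyp retraction by stereomicroscope in both controls, because untreated fragments occasionally extrude filaments too. Higher frequencies with solvent will prompt a reduction, and results will be labelled potentially confounded.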